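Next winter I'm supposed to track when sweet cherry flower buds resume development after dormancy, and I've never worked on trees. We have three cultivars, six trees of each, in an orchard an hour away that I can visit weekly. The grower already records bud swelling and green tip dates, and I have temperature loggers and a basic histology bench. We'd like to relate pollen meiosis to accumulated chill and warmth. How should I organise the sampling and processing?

Sample weekly, follow development with anther squashes, and section only the dates that matter. Cherry anthers overwinter before meiosis, which can occur with little outward change, so waiting for the grower's swelling or green tip dates risks missing it.

Install two or three shielded loggers at canopy height by early autumn, recording hourly. Calculate chill portions with the Dynamic Model and warmth as growing degree hours. The R package chillR does both.

Collect fortnightly from leaf fall, then weekly from midwinter until all trees have free microspores. Take four flower buds per tree from different spurs at similar height and exposure, keeping trees separate as your replicates. Flower buds cluster around the spur's central, more pointed leaf bud. Agree the total, roughly 60 buds per tree plus some shoots, with the grower.

Remove the scales and fix two buds in fresh 3:1 ethanol and acetic acid for squashes, and two in FAA for paraffin sections. Move both sets to 70% ethanol after 24 hours and refrigerate. Each week, squash anthers in acetocarmine from two trees per cultivar, expanding to all six, including the previous week's samples, once meiosis approaches. Score each flower as premeiotic, meiotic, tetrad or microspore. Sections at 8 to 10 µm will show the earliest reactivation better than squashes.

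To estimate when chilling is satisfied, cut three shoots per cultivar each visit and stand them in water at about 20 °C under long days. A workable criterion is half the flower buds reaching green tip within ten days. Accumulate warmth from that collection date until half the orchard flowers have reached tetrads or beyond.

Meiosis can pass within a week, so add visits in mild late winter spells or ask the grower to drop midweek buds into prepared fixative. Otherwise, report the interval between the bracketing visits. Practise dissection in autumn, and treat one winter's chill and heat requirements as provisional, since the two partly compensate for each other.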